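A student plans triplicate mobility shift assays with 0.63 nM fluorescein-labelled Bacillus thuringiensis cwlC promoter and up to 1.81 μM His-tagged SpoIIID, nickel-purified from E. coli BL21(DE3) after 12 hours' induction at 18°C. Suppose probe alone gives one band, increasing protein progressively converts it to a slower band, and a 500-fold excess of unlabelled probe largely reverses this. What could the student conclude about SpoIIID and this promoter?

My first thought is that a mobility shift is easiest to read with a pure protein that binds its site far more tightly than other DNA. Does this material qualify? A nickel eluate contains some E. coli proteins, and at 1.81 μM, a 1% contaminant would be roughly 18 nM, well above the probe. However, that contaminant would have to bind DNA tightly and capture most of the probe as one discrete complex. SpoIIID is a small, established DNA-binding protein and should dominate the preparation, so I think it is much the likelier cause. A clean protein gel and an inactive mock purification would support that.

I also wonder what the competition establishes. A 500-fold excess is about 315 nM DNA, below the highest protein concentration, but each promoter fragment can accommodate several small proteins and some protein may be inactive. Substantial reversal is therefore reasonable, and it argues against binding to fluorescein or irreversible aggregation. It does not measure sequence preference, because unlabelled probe would also compete for a protein that bound any DNA. That matters at micromolar protein, although it leaves the binding itself intact.

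I would conclude that the SpoIIID preparation binds the cwlC promoter fragment in vitro, in a concentration-dependent and competable way, most likely through SpoIIID itself. This supports cwlC as a candidate direct target. To call the binding sequence-specific, the student should show that an equal mass of unrelated DNA of similar length and AT content competes less well. Establishing activation or repression would require expression measurements in a spoIIID mutant.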